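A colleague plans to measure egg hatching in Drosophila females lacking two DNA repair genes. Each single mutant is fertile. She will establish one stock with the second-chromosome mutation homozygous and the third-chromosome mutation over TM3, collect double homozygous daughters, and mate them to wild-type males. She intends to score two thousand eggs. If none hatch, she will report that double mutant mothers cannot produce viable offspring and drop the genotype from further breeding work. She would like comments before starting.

The assay is suitable, but all two thousand eggs would have mothers from one balanced stock. A large count would measure that stock's result precisely without showing whether it holds for the genotype.

The distinction matters in C. elegans. There, mus-81; him-6 and slx-1; him-6 mothers give no viable progeny when derived from nT1 stocks, but hatch about 15–20% of their eggs when derived from hT2 stocks. Neither set of mothers carries a balancer. This does not show that TM3 stocks behave similarly, and her flies may really leave no offspring. Still, abandoning a genotype is costly enough to justify a second derivation.

If she gets a zero, I recommend these steps.

1. Outcross the mutations to wild type and obtain heterozygous parents that carry no balancer. This is the most important change, as it supplies mothers with a different history.
2. Intercross those parents and identify double homozygous daughters by genotyping. She can set up females individually and genotype them after egg collection.
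3. If the crosses are impractical without a balancer, try a different one that covers the locus, such as TM6B, and record its use.
4. Score the full egg output of about ten rebuilt females over a fixed laying period, alongside females from the TM3 stock. Use the same food, temperature and strain of males, and divide hatched eggs by total eggs for each mother.
5. Keep any larvae and see whether they become fertile adults, since hatching alone does not establish that the offspring are viable.

Until then, her report should read "no eggs hatched from double homozygotes derived from the TM3 stock." She should describe complete maternal-effect lethality only if both routes give zero. If the rebuilt females leave fertile offspring, she should keep the genotype and use that route for the breeding work.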